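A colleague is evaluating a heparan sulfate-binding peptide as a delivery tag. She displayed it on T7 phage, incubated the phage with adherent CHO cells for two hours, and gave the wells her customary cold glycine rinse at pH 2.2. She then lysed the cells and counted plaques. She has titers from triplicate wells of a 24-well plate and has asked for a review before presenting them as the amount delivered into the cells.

These titers cannot yet be read as delivery, because nothing shows that the cell surface was cleared. Capsids often tolerate more than cells do, so acid may injure a monolayer while leaving infectious phage on it. Proteases may likewise inactivate only some. A little residue matters: with a hundred particles outside for each one inside, 99% removal still doubles the answer.

I recommend displacing the phage with an excess of soluble binding partner. Heparin is the natural candidate. The approach rests on one polysialic acid-binding phage in one neuroblastoma line, with only qualitative evidence against acid, so the 1 mg/mL used for polysialic acid is just a starting concentration here.

1. Rinse the wells twice with medium.
2. Give three five-minute incubations in fresh medium plus competitor at 37 °C in 5% CO₂.
3. Rinse five times with PBS, and fix any imaging wells in 4% paraformaldehyde.
4. Trypsinize the rest briefly, spin at 400 × g for four minutes, and wash twice in PBS.
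5. Lyse for an hour at room temperature in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, vortexing for ten seconds at each end.
6. Always carry matched cells through everything except lysis.
7. Titer both, and subtract unlysed PFU from lysed PFU.

Unless the unlysed value is comparatively small, the subtraction is unreliable, and she should add competitor or rounds. She should also verify that her phage survives the lysis buffer, that cells loaded at 4 °C strip to background, and that fluorescent phage vanishes from the surface while remaining in vesicles. If binding proves irreversible, acid or protease may serve once removal and cell health are checked.

Her presentation should mention that entry can continue during the fifteen warm minutes, and that phage inactivated inside cells goes uncounted.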